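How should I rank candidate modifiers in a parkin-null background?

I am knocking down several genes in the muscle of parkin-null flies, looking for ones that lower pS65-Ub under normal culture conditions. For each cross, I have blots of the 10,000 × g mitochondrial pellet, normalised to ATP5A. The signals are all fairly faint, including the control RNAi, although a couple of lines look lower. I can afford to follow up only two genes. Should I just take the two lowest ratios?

Each of your ratios is produced by two things: how much pS65-Ub the flies contained, and how much of it reached the pellet. In parkin nulls, that recovery is poor. The mark is concentrated on oversized, disrupted muscle mitochondria, which may leave with the clearing spin or fragment and stay suspended. The explanation is unsettled and the loss has not been quantified, but most of the accumulation can go unseen.

A low ratio could therefore reflect a knockdown that changes how mitochondria sediment, while a real suppressor could be overlooked. ATP5A will not correct this, because the marked organelles are depleted of it. Remeasure before ranking, with detergent present before the first spin.

1. Collect 2–3-day-old males from independent crosses. Match ages closely, as the signal climbs with age.
2. Make RIPA with 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS. Add protease and phosphatase inhibitors, and chill it.
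3. Drop 5–20 intact flies into 180 µL with 1.4 mm ceramic beads.
4. Beat for 10 seconds three times, cooling in between, and stand the tubes on ice for 10 minutes.
5. Centrifuge for 5 minutes at 21,000 × g and take 90 µL of supernatant. Centrifuge this for 10 minutes at the same speed and take 50 µL.
6. Blot 30 µg in LDS sample buffer, and express the signal relative to a total-protein stain.
7. Include Pink1 nulls to reveal nonspecific bands, and wild types given 5 mM paraquat for three days as a positive control.

Check first that parkin nulls with control RNAi stand far above young untreated wild types. Then divide each knockdown's normalised signal by that of the control RNAi on the same membrane, and pursue the two largest reproducible decreases. Immunostaining their flight muscle will test those hits without relying on extraction.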